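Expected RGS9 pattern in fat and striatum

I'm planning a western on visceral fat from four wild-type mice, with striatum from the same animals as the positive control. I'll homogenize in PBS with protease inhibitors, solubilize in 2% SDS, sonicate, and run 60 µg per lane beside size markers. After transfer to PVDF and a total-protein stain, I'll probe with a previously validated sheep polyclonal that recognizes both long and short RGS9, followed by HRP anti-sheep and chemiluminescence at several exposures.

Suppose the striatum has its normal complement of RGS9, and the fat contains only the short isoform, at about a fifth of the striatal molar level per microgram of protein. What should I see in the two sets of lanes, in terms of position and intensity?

Your two tissues should be distinguishable by size, since striatum expresses the long isoform, RGS9-2, at about 76 kDa, while the short isoform, RGS9-1, runs at about 55 kDa. An antibody binding shared epitopes reports roughly the number of molecules, so the molar ratio should carry through to the signal without a correction for length.

The usual lysis procedure assumes a protein-rich, fairly lean tissue, whereas fat is mostly triglyceride, which can disturb protein assays and smear lanes. However, your fivefold difference is already per microgram of protein, and 2% SDS with sonication should extract RGS9 well. If you spin and take the extract from beneath the fat layer, the severalfold underloading needed to lose the band is unlikely, and your total-protein stain would reveal it.

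Cross-reactivity could mislead you, but an unrelated protein would have to give a strong band at just the RGS9-2 position, with a validated antibody, in a tissue rich in the real target. That is unlikely. A nearer possibility is mouse IgG heavy chain in the fat, at about 50 kDa. An anti-sheep secondary usually recognizes it only weakly, especially if cross-adsorbed, and a secondary-only strip would settle any doubt.

You should see a strong band at about 75 to 77 kDa in all four striatal lanes, with little or nothing at the short position. The fat lanes should show a weaker band at about 55 kDa and no long-isoform band. Expect roughly a fifth of the striatal intensity on an unsaturated exposure, allowing for differences in transfer and epitope recognition. The fat band may be clearest on a longer exposure that saturates the striatum, where the difference will look smaller than it is.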